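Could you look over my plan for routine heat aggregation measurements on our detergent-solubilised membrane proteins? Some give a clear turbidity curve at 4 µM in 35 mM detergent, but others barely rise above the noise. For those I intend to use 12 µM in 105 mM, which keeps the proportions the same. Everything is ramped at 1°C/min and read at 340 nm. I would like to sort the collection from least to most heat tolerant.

Tripling both ingredients could move your weak scatterers up the ranking. Detergent protection need not level off once micelles are abundant, and it can exceed the harm done by additional protein. An unchanged ratio therefore guarantees no cancellation.

Start with a representative protein and make two sets. In the first, keep detergent at 35 mM and use 4, 12 and 20 µM protein. In the second, pair 2, 4, 8 and 16 µM with 17.5, 35, 70 and 140 mM. You need both, since the midpoint can fall across the first set yet climb across the second.

Confirm folding by circular dichroism and check for oligomers. Then scan against matching detergent blanks at 0.5, 1 and 2°C/min, fit sigmoids, and plot midpoint against concentration. Support for the upward trend is limited to a barrel in LDAO, so repeat the sets for helical proteins or other detergents.

Finally, pick the lowest protein concentration that gives everyone a complete, readable transition. Run the whole collection there, with one detergent concentration and one ramp rate.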